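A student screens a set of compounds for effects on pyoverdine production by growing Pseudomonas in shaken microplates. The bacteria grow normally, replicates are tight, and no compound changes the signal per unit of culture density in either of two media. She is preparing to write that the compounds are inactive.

**Why is agreement between media insufficient?**

Both were tested in wells, where limited oxygen may restrict control production and hide even large reductions.

**What should she do next?**

She should retest every compound in flasks filled to one-tenth of their volume at about 180 rpm, alongside matched plates, with three or more biological replicates. Within each format, she should divide blank-corrected signal per density by the solvent control's value.

**What can she claim?**

Until confidence intervals for those ratios exclude meaningful change in both vessels, her negative applies only to microplates.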